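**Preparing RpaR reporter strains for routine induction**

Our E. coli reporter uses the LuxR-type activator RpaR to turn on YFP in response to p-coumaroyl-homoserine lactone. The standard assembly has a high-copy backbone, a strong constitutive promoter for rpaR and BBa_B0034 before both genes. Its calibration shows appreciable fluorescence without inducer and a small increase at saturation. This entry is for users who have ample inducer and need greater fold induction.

1. **Replace the rpaR ribosome-binding site with BBa_B0033, nominally a hundredfold weaker.** Overabundant activator turns on transcription unaided and can reduce induced output, so this can improve both ends of the curve. A cautious step to medium strength may accomplish little.

2. **Build an rpaR knockout alongside it.** Background that survives deletion calls for work on the reporter promoter or readthrough instead.

3. **Add a weaker candidate using an inefficient start codon.** Even 1% translation may be more than enough. Leave YFP translation strong to preserve brightness.

4. **Titrate both candidates and the original.** Fit Hill curves to background-corrected fluorescence per OD, recording baseline, plateau, EC50 and slope h. This guidance derives from BjaR and needs verifying for RpaR.

5. **Keep the best induced-to-baseline ratio at your dose.** Weakening raises EC50, so supply at least EC50 × 19^(1/h) for a 95% response. Stop when that becomes impractical or contrast stops improving.

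6. **Check baseline against nonfluorescent cells.** A denominator near zero exaggerates induction.

Weak promoters, low-copy vectors and unstable activators may leave no surplus to cut. Do not apply this to repressors.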